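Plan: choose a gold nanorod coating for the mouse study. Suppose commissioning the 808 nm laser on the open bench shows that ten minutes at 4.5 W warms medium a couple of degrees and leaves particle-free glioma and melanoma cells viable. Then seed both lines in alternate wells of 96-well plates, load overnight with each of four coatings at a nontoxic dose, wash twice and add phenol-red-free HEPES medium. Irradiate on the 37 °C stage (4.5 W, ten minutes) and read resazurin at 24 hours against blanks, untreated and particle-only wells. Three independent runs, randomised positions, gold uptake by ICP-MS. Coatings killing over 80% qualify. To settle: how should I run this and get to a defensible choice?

I want to follow where the light goes. Ten minutes at 4.5 W delivers 2,700 joules, while a well of medium needs roughly one joule or less to warm by a degree. Medium absorbs weakly at 808 nm, so the mild warming during commissioning suggests that most of the beam passed straight through.

In the screen, that beam meets the heated stage. If the surface is dark metal or conductively coated glass, it could absorb enough light to become a hot spot directly beneath the cells. An open aperture would largely avoid this, but I don't know the design. The cells also start at 37 °C, perhaps fifteen degrees above the bench. Two extra degrees should be harmless, whereas ten could kill. None of the listed controls would reveal this, because untreated and particle-only wells receive no light. Weak coatings could therefore pass the 80% threshold on heat supplied by the apparatus.

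The other materials worry me less. HEPES can generate peroxide under illumination, but mainly through riboflavin excited at much shorter wavelengths. Gold can disturb resazurin readings, but washing and the particle-only wells largely cover that. Washing also removes loosely bound rods, which suits a test of cell-associated gold, and ICP-MS will help explain differences between coatings. Heat could spread sideways, although randomised positions should keep that from consistently favouring one coating.

I would make one change: include particle-free, irradiated wells of both lines on the actual 37 °C stage, first as a pilot with temperature readings and then among the treated wells on every plate. The screen should proceed only under conditions that leave these wells viable, which may require a clear beam exit or lower power. I am confident that bench commissioning leaves this risk open, though unsure whether this particular stage will overheat.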